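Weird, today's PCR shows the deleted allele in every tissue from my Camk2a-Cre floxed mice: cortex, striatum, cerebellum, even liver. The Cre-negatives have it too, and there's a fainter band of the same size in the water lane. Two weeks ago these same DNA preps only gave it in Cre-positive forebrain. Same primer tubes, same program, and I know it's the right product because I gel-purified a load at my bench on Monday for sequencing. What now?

This is almost certainly carryover from Monday's gel purification. The water lane has the band, and the same preps gave the expected pattern before you handled concentrated product at your bench. Germline deletion would explain neither, so discard today's run and leave the breeding alone. The water band may be fainter simply because genomic DNA acts as a carrier for trace template, though some preps could also be contaminated.

Throw out the working primers, water, buffer, dNTPs and polymerase or master mix that you've opened since Monday, along with open tips and tubes. Replacing them is usually cheaper than finding the culprit. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy the DNA, and autoclaving isn't reliable. The pipettes used for the purification are prime suspects, so clean their shafts according to the maker's instructions and keep them for post-PCR work.

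Set up the repeat somewhere that has never seen this product, with clean borrowed pipettes, filter tips, a fresh coat and new reagents. Reorder the primers if the stocks were exposed. Run three or four water controls first, without opening your DNA. Once those are blank, test Cre-positive cortex and liver, an old Cre-negative prep, a freshly extracted Cre-negative sample and an extraction blank, adding the cortex last and keeping your usual cycle number.

If only the Cre-positive cortex gives the band, you're back in business. If the old negative preps stay positive while the fresh one and blanks are clean, product has got into the DNA tubes, and you'll need to re-extract from stored tissue. Should the water stay positive, design a new pair with at least one primer outside the old amplicon, so that Monday's product can't amplify.

From now on, keep PCR setup apart from gels and opened products, and use small reagent aliquots. Move the purified fragment out of any freezer box holding primers or genomic DNA today.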